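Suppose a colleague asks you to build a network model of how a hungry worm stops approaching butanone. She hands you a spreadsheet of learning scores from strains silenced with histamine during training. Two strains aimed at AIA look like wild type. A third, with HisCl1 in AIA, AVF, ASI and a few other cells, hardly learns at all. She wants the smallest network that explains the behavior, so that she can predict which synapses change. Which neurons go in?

Many of you just crossed out AIA and gave the job to the leftover cells. Your model would fit the spreadsheet, and its synaptic predictions could still be wrong. Imagine that either AIA or some partner can support learning. Silence AIA, and the partner copes. Silence both, and learning collapses. You get exactly the same spreadsheet.

So before you fit anything, ask her for one more strain. She should take the line that hardly learns and knock down HisCl1 in AIA, injecting equal concentrations of sense and antisense constructs under the long ins-1 promoter. Histamine now silences the other cells while AIA keeps working. Does learning reappear? If so, AIA belongs in your network. Have her aim the same knockdown at GFP as well, because the RNA can wander and this promoter may reach ASI.

Then be honest in your diagram. Leave the partner unnamed, since rescue does not identify it. Also keep an alternative model in which the two specific drivers simply silenced AIA too weakly, because these data cannot exclude that.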